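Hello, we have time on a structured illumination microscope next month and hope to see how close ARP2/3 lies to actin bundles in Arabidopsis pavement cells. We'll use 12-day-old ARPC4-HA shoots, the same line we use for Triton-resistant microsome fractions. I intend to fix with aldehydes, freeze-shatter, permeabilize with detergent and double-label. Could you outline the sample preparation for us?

Add one step at the start: soak the shoots for 20 minutes in 400 µM MBS, a crosslinker, freshly diluted in PIPES-EGTA-magnesium buffer with 0.05% Triton. Experience with this tagged subunit says it will otherwise wash out during staining, whatever its resistance in microsomes, and finer optics cannot recover missing protein. Next, fix for an hour in 2% fresh formaldehyde and 0.5% glutaraldehyde with 200 µM MBS. Wash, shatter, permeabilize for an hour in 0.1% Triton, and label. Image the actin-positive cells within two days.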